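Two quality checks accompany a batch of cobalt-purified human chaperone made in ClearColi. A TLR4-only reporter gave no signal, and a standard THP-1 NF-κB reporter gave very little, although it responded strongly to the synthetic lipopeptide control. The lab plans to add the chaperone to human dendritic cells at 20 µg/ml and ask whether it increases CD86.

The THP-1 line has no added CD14, which makes its low reading weak reassurance.

**1. Why doesn't the positive control settle the matter?**

Cells can be very sensitive to synthetic lipopeptide while responding poorly to contaminants in these preparations. Those are suspected to be lipoproteins, whose detection CD14 probably amplifies. Retest on THP-1 reporters carrying extra TLR4, MD2 and CD14.

**2. What treatment does the batch need?**

Use polymyxin B resin, which can cut this activity sharply even in TLR4-negative material. Bring the chaperone to 1 mg/ml in phosphate-buffered 150 mM NaCl, pH 7.4. Rotate it for 8 hours at room temperature with 200 µl of resin per milligram, rinsed twice in endotoxin-free PBS. Discard the beads, sterile-filter and measure the protein again. Support for this recipe is limited, so check recovery on a little first.

**3. What counts as success?**

In a concentration-matched titration against untreated chaperone, the treated sample should resemble buffer at 20 µg/ml. Any later CD86 increase still needs comparison with an identically processed empty-vector preparation.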